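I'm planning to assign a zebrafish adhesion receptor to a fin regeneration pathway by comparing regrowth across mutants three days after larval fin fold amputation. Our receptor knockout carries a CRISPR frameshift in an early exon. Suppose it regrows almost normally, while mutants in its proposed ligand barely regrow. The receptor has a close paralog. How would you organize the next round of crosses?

Establish what your allele removes before breeding the double mutant. A frameshift does not guarantee a null. In Drosophila, drpr^CR1 loses full-length Draper but has more of one short isoform than wild type. The accepted null drpr^Δ5 also gives bands matching short isoforms in adult heads, although those could be cross-reaction. Both stain negative. It is unproven that leftovers soften either phenotype, and your fish need their own check, so start here.

1. Map the frameshift against the annotated transcripts, noting any isoform that could avoid it.

2. Blot fin tissue from mutant and wild-type larvae at the stage you score. Use a C-terminal antibody and examine the whole lane for shorter products. Include a confirmed protein null, if one exists, to identify nonspecific bands. This antibody cannot exclude an N-terminal fragment.

3. Don't substitute staining or total mRNA for the blot. Staining can miss surviving isoforms, and total mRNA can even rise while the full-length protein disappears.

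4. Cross the allele to a deficiency covering the gene, if one is available. Measure regrowth in those larvae, frameshift homozygotes and wild type in the same session. This is the test that bears on function, since a band alone doesn't show that an allele is weak.

5. Read poorer regrowth over the deficiency as a sign of likely residual activity. Unchanged regrowth doesn't exclude it, so weigh that outcome together with the blot.

6. If regrowth worsens, first try deleting the coding region or an exon shared by every isoform. That deletion is also a sensible route if no deficiency exists. Verify protein loss and repeat the amputation assay.

If the verified null resembles the ligand mutant, you no longer have a mismatch for the paralog to explain. If it still regrows well, breed the double mutant.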